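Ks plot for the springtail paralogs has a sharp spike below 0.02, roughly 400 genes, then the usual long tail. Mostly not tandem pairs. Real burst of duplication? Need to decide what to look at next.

My first suspicion is uncollapsed haplotypes, since Ks below 0.02 is about what you'd expect between alleles. Look at read depth next. Map the genomic reads back, keeping multimapping reads but only their primary alignments, and compare those 400 genes with single-copy BUSCOs.

1. If both copies have half depth and share neighbouring genes, often with one on a short contig, they are probably alleles. Run purge_dups, then update the gene set and replot. If you sequenced males, remember that X-linked genes also have half depth.
2. If the pairs overlap at the same locus, isoforms have slipped in. Keep the longest per gene with AGAT. You can check this in the GFF while the reads map.
3. If depth is normal or high and the genes fall into a few large families, suspect transposons annotated as genes. Check domains with InterProScan and remove the clear cases.
4. If both copies have full depth, ordinary gene functions and long reads anchoring them in distinct host flanks, the duplications are probably real.
5. If many full-depth copies share neighbours, they might sit in a large integrated DNA virus, which can carry host-like genes, introns included. Reconstruct the repeated unit, search it for viral polymerase and capsid genes, and compare its copy number with theirs. Count genes inside viral copies separately.

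Without reads, align the assembly to itself with minimap2 and look for short contigs contained within longer ones.

Even real duplicates needn't mean a burst, because steady duplication and loss also give a peak near zero. You'd want an excess over a related springtail processed the same way.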